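DNA selection experiments are meant to reveal which sequences a zinc-finger protein recognises. Preparations that yield no motif often have a brightly fluorescent tag and the correct band on a blot. Protein made in wheat germ extract succeeds more often than protein from human cells, for unknown reasons, but only the selection itself shows which preparations work.

We mention this to users because any quality check that establishes less than the job demands will pass some useless samples. Consider a request of this kind.

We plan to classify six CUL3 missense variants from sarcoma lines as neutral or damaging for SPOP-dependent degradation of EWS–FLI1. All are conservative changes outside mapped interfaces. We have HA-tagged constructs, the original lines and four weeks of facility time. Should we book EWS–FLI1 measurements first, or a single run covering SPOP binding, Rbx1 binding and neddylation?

Book the substrate measurements. The single run would show that the machinery is present and put together, much as the band shows that a zinc-finger protein was made. Neither shows that the target gets caught, so damaging variants could be labelled neutral. Here, though, changing the protein source is no answer, because the possible defect is what you are studying.

A conservative cullin change outside known interfaces can impair degradation with all three assembly readouts intact, probably at least partly through poorer binding of adaptor to substrate. How often this happens is unknown.

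Start with empty vector, wild type and each variant at matched CUL3 and SPOP levels, choosing a nonsaturating dose at which wild type clearly lowers EWS–FLI1. Next, pull down SPOP with each cullin present and quantify bound substrate per recovered SPOP. Inhibit the proteasome briefly beforehand, since accumulated substrate can conceal weak binding. Before signing off any variant as neutral, knock down CUL3 and SPOP separately in its original line, beside several wild-type lines, and require EWS–FLI1 to rise.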